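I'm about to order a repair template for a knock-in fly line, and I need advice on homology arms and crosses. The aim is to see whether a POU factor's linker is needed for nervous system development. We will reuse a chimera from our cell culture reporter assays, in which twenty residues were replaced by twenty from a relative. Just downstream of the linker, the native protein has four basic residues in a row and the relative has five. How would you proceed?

Settle the insert first, because a twenty-for-twenty replacement may include the first of the relative's five basic residues. You could spend months studying defects caused by an enlarged DNA-binding cluster.

Write one cluster above the other with their ends matched and a gap inside the four-residue one. Keep donor sequence only up to its cluster, then restore all four native residues, even if the insert becomes nineteen long. Evidence from mouse may not transfer, so check both junctions against wild type in your reporter assay at similar expression. Then design arms around the corrected insert.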